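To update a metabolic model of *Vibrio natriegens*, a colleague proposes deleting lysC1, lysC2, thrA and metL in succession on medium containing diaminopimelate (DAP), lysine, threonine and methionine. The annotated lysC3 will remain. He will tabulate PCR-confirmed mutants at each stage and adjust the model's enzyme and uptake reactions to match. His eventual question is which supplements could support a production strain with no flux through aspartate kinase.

A quick fit to that table could write an unproven transport defect into the model. The fourth deletion yields no mutants despite these supplements, and LysC3 does not cover the loss. This is known only from limited evidence in one background. Failure to import DAP could explain it, but so could uptake followed by very poor growth. The earlier deletions cannot settle the matter, since mutants retaining lysC1 or lysC2 need no DAP.

He should run the final deletion in two versions of the triple mutant simultaneously. One carries empty vector and gets all four supplements. The other expresses a kinase from a copy lacking the guide target and homology arms. That is the normal tactic for essential genes, though not yet shown to succeed here. Both need diagnostic PCR of the chromosome.

If neither yields deletions, he should check editing and expression before touching the model. If only the complemented version does, he should continue with those mutants and leave DAP uptake marked as unresolved. He should recommend a fed, kinase-free production strain only after recovering DAP-dependent mutants from the fed version.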